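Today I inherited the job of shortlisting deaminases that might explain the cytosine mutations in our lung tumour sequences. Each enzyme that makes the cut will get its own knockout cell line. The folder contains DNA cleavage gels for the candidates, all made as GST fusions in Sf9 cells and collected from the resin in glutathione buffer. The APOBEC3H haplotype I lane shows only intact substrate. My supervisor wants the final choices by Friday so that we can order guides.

Most people would rank the product bands and cross off haplotype I. I cannot, because this particular fusion can lose every measurable trace of activity on leaving glutathione resin. That lane might cost us a real candidate.

I will capture a new batch, wash it and immediately add substrate to the beads, with E56A beads as my negative control. The elution effect is unquantified and unexplained, so I will also test a matched amount of eluate. If the bound enzyme gives product and the mutant does not, haplotype I stays in contention. The order waits for that gel.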